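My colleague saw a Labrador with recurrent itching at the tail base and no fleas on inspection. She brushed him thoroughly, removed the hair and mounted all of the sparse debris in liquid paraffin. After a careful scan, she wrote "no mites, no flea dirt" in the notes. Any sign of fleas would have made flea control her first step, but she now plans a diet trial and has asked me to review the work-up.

Most of us would reach for the microscope first, as it covers mites too and seems bound to show the smallest traces. For light flea contamination in dogs, however, it finds less than wet paper does. One or two fragments can go unnoticed amid scale, however conscientious the reader, so this negative is too weak to redirect treatment.

The oiled material cannot be reused, and she should brush him again, keeping clear of bloody crusts. Half of the new, hair-free debris belongs on white blotting paper, moistened with three drops of water. After ten minutes' drying, she should knock the particles off from behind and look for reddish halos. The remaining half should be read in paraffin at ×40 total magnification, across the full coverslip, since it occasionally reveals dirt that the paper lacks.

A lone halo or characteristic dark red particle is enough to start flea control. With a halo alone, she should check whether he has scratched himself raw, which could give a false positive. Two negatives justify "not detected", although they still cannot rule fleas out.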